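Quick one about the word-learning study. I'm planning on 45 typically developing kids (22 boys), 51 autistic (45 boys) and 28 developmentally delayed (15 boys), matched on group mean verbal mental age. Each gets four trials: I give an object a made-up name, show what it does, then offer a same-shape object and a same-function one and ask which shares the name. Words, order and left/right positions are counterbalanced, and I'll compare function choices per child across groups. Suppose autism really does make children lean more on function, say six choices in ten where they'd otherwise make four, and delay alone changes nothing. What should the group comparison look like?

I'll start with what a child goes through. They hear a new name, watch the object do something, and moments later choose between something that looks like it and something that works like it. The wait is short and there are only four trials, so the name and demonstration should still be fresh when they point. A child who drifts off may guess or favour one side, which with counterbalancing pulls their expected score towards half. That could soften the contrast, but I see little reason for widespread guessing in such a brief task with groups of similar verbal level.

I do wonder whether boys experience the demonstration differently, perhaps finding the action more interesting, because 88% of the autistic group are boys, against 49% of the typical group and 54% of the delayed group. However, those imbalances are only 39 and 35 percentage points. To create or cancel a 20-point difference in function choices, boys and girls would have to differ by roughly 50 to 60 points, which is implausible for this kind of word learning. Even a 10-point sex difference would shift the comparison by only about 4 points. Comparing the boys alone would be an easy check, and I'd expect the same pattern with less precision.

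So I'd expect the autistic children to average about 2.4 function choices out of four, and both other groups about 1.6, with plenty of overlap between individuals. Assuming a standard deviation of roughly 1.0 to 1.3 choices, that gap of 0.8 is about three to four standard errors against the typical group and two and a half to three and a half against the smaller delayed group. You should most likely see the autistic group reliably above both, with the typical and delayed groups close together.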